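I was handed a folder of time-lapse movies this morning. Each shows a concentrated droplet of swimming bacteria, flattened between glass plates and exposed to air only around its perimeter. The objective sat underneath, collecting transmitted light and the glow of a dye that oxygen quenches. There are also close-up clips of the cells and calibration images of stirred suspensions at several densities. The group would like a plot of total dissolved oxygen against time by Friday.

My first impulse is to calibrate all the pixels and add them up. But what does the light pass through? Once the middle is starved of oxygen, its bacteria can stop swimming and drop onto the lower plate. That sediment dims the dye, and I would be counting the lost light as oxygen, possibly over most of the droplet's area.

Could the density series rescue me? Not reliably, because stirred cells never form that layer. Transmission averages over depth, so it is a doubtful correction too. I need to find the sediment without using the dye and leave it out.

1. I'll estimate how far oxygen penetrates, L = √(D·c_sat/(k·n)), using diffusivity, saturation concentration, uptake per cell and cell density. Droplets with radii above L are candidates for a core.

2. I'll trace the dense core in bright field and check the clips for immotile cells. This matters most, and I must redo it for every frame, since cores can appear in minutes and erode over about an hour.

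3. I'll mask each core as inferred anoxic. Where there is none, I'll keep the entire droplet.

4. In the swimming shell, I'll subtract background and average intensity by distance from the perimeter, flagging the dense outer band as another possible scatterer.

5. I'll calculate F = I/I_air and then c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ from the anoxic standard. If the standards aren't linear on a Stern–Volmer plot, I'll use an empirical curve. I won't pin the edge to saturation, since oxygen may enter slowly.

6. For Friday's plot, I'll sum concentration times ring volume over the shell alone.

I expect an initial shell about L wide, with oxygen near zero at its inner boundary. I should also ask whether anything else could have immobilised these cells. I don't know the size of the optical bias, and actually measuring the core would take something like lifetime imaging.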